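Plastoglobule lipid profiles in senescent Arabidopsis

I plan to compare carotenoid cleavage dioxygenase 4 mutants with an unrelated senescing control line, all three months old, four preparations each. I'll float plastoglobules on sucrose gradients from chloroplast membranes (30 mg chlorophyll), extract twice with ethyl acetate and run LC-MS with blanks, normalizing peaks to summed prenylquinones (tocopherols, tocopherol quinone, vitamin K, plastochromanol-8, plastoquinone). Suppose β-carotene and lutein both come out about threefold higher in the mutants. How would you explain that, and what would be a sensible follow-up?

The measurement is a ratio of carotenoid signal to summed prenylquinone signal, so a smaller denominator could mimic accumulation. The mutants would need only about a third as much total prenylquinone per amount of plastoglobule material. These compounds do change during senescence, and an unrelated line may age differently, but such a large shift in the summed major constituents is unlikely between comparably senescent plants. It would also tend to raise unrelated plastoglobule lipids by the same factor, which can be checked in the same runs.

Thylakoid fragments are another source of the signal, since β-carotene and lutein are their main carotenoids and solvent blanks would not reveal them. However, flotation separates buoyant plastoglobules well from dense, protein-rich membranes, and both lines receive the same treatment. Contamination would have to supply most of the mutant carotenoid and be consistently at least threefold greater across the preparations. That is unlikely, and it would bring a conspicuous parallel increase in chlorophyll and thylakoid galactolipids.

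The biological explanation needs fewer assumptions. Carotenoid cleavage dioxygenase 4 (CCD4) associates with plastoglobules, which receive lipids as the photosynthetic membranes are dismantled. Without the enzyme, carotenoids arriving there would be cleaved more slowly and accumulate relative to prenylquinones.

The likeliest reading is therefore that CCD4 contributes to β-carotene and lutein turnover in senescent plastoglobules, and that its loss causes the roughly threefold enrichment. This makes both pigments candidate substrates, without proving direct cleavage of either. A sensible follow-up is to compare the mutant, its parental wild type and a CCD4-complemented line at matched senescence stages, quantifying the pigments against standards and recording chlorophyll carry-over. Complementation should restore the lower carotenoid levels. Incubating recombinant CCD4 with each pigment and looking for cleavage products, such as β-ionone from β-carotene, would then test whether the action is direct.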